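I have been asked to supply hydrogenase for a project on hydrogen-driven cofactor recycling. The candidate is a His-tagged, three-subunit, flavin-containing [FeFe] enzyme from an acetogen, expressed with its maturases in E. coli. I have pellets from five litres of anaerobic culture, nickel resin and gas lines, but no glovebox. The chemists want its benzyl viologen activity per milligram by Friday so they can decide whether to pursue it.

The number I give them could depend heavily on how I open the cells. A detergent cocktail in a capped tube is tempting, but it can leave a complex like this purifiable with only a few percent of its activity. I could end up rejecting a good catalyst. I will sonicate with dithiothreitol (DTT) and flavin mononucleotide (FMN) present, since simple gas precautions can control oxygen well enough.

1. I will saturate every buffer with nitrogen and flush pellets, suspensions and extracts with argon.
2. I will resuspend in 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, adding lysozyme and DNase I.
3. I will sonicate at about 20% amplitude, 5 seconds on and 5 seconds off, allowing 20 minutes of pulses but stopping when protein release plateaus. The tip stays submerged, with the sample under argon and below 10 °C in ice water.
4. I will spin sealed tubes at 20,000 × g for 20 minutes at 4 °C, then promptly purify on nickel resin equilibrated in the same buffer without FMN.
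5. I will measure specific activity in extract and eluate, following benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer against a nitrogen control. About 20 µg of purified enzyme is my starting amount.
6. I will confirm hydrogen evolution from reduced methyl viologen. Activity with the chemists' cofactor needs its own assay.

Some [FeFe]-hydrogenases reportedly fade faster without fresh dithionite, so I will check resin compatibility and run portions with and without it.

The case for sonication rests on one enzyme, and detergent damage, oxidation and flavin loss are all possible explanations. That is why I am keeping the buffer and sonication together. If the chemists later want detergent, I will first compare both methods on a split pellet with matched additives.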